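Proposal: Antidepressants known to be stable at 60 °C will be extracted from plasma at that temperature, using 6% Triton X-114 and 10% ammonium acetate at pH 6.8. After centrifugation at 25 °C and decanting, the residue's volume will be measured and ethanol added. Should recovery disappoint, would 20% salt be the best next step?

Review: Heat damage would be most readers' concern, but the stated stability answers it. Mine is that the whole residue counts as product. Anything else a separation retains then swells the figure, and an additive can create such material. In Congo red assays, gentamicin precipitates dye, which gets scored as bound to bacterial polysaccharide. Here, extra salt could add aqueous liquid to the residue, exaggerating extract volume and understating preconcentration.

At 20–30% ammonium acetate, the surfactant can become the middle of three layers, so decanting leaves the bottom aqueous one behind. For these basic drugs, first try pH 10.2 at 10% salt, rechecking the layers. If you still need 20%, inspect a pilot tube, decant, and remove any bottom layer by microsyringe before measuring or diluting.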